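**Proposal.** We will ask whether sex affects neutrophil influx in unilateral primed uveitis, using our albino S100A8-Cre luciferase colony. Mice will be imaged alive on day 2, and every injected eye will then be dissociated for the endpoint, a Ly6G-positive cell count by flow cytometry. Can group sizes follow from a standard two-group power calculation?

**Review.** A local signal viewed amid glowing tissue can lose its contrast, leaving a study far weaker than calculated. This line is vulnerable: its inflamed and fellow eyes aren't reliably separable in life, possibly because of light from skin. An imaging endpoint would call for LysM-Cre.

To distort this comparison, though, the images would have to supply the outcome or determine which eyes are analysed. They do neither, as every injected eye is counted by antibody staining, however it looked on camera.

Keep the colony and use the standard calculation. Base it on the between-mouse variance in neutrophil counts and the smallest sex difference worth detecting, with each mouse as one replicate.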